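A dark patch can appear on a brain scan when the participant wears EEG equipment, probably because of the cables. Software that recognises brain by its brightness then cuts out healthy cortex. The finished map shows no activity there, although none was ever tested for. Analysts find the hole by inspecting what was masked out.

Any automatic entry test can do this. If one kind of real case lacks the tested property, its exclusion passes for absence.

Worked case.

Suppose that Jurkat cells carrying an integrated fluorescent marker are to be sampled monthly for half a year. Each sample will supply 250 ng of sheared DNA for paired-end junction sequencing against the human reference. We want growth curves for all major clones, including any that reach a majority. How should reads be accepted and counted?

Accepting reads is another automatic entry test, and its mistakes will cluster wherever reads share a peculiarity. The counterpart of the dark patch is a flank that aligns imperfectly, probably because the line has diverged locally. That clone would seem absent every month, while the other curves ran too high. There is no anatomical image to reveal this hole, so known clones must supply the comparison.

Do not use a 95% whole-read BLAT cutoff untested, since it can hide a majority clone. Simply removing it adds noise and can still miss sites. Align with BWA-MEM, requiring high mapping quality, 60 aligned bases and three perfectly matched genomic bases after the vector. Check that clones of measured copy number show every site, then freeze the settings.

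Count with unique molecular identifiers in the linker. Shear lengths saturate, so a clone at three quarters can read about half even after correction, whereas identifiers and raw reads can come much closer.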